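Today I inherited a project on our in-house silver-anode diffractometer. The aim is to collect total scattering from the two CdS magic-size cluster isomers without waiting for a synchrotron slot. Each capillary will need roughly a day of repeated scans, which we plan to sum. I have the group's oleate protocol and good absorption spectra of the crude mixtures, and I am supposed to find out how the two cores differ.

Changing the X-ray source leaves the sample problem intact. Washing oleate clusters can create regular quantum dots, and longer counting would only measure their extra order more precisely. I should therefore start from cadmium phenylacetate, retuning the synthesis to stop short of dot nucleation. That ligand has a mixed record across labs, so I will follow a small portion through each wash and drying, looking for peak movement or new absorption to the red.

The long acquisition also worries me. A powder absorbing at 322 nm can become the 311 nm isomer at 15 °C, and 50 °C can reverse that. My summed scans could average two structures. I will first find a temperature at which each powder lasts a day, then hold it there during quick vacuum drying, storage and scanning.

Before summing, I will compare early and late data, especially near 8 Å, where only the 322 nm form shows splitting. Then I will retake the absorption spectrum and look for sharp correlations past 10–20 Å, which would suggest dots.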